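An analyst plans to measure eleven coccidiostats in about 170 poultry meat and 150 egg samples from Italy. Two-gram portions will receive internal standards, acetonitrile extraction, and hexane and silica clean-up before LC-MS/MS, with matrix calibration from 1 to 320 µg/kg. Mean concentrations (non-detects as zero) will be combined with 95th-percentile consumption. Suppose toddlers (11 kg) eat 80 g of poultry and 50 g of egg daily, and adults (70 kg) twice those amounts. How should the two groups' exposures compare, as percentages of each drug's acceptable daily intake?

Exposure is concentration times consumption divided by body weight. Toddlers eat 7.3 g of poultry and 4.5 g of egg per kilogram daily, against 2.3 and 1.4 g for adults.

Counting non-detects as zero lowers the means, but both groups share those means and eat the foods in the same proportions, so their ratio is unaffected. Even setting every non-detect to 1 µg/kg, the lowest calibrator, would add at most about 0.012 µg/kg daily for toddlers, roughly 1% of an acceptable intake as low as 1 µg/kg.

For every drug detected, toddlers will reach about 3.2 times the adult percentage of the acceptable daily intake.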